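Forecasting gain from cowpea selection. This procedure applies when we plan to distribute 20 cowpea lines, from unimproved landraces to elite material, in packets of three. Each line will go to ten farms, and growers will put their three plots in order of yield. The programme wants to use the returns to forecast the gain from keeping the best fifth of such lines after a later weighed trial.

Ordinarily we would estimate line means from the ranks, weight them by precision to get the genetic standard deviation (SD), and forecast from that. With few replicates, this tends to understate the SD, and hence the gain, once it reaches about twice the residual SD.

1. Budget about 30 farms per line for SD ratios below two. Above two, budget more, possibly over 100, or weigh the harvests. At ten farms, wide differences can even make fitting fail.
2. Simulate the design at least 30 times at each of several ratios, some well above your guess. Those replicate numbers are established only for simulated normal traits in one environment, with 20 entries ranked in threes.
3. Analyze both ranks and underlying values, counting failures, to expose any shortfall. Proceed if both recover the truth and failures are rare. Add farms or weigh if only ranks struggle, and rethink design and analysis if both miss.
4. Forecast only from a design that passes, because the ratio r enters twice. For n weighed replicates and selection intensity i, calculate gain in residual SDs as i × r × √[r²/(r² + 1/n)].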